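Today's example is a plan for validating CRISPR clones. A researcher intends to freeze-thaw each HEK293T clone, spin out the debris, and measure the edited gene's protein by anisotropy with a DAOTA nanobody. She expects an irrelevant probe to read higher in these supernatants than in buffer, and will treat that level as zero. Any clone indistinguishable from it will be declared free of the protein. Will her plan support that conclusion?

It will not, and the trouble is her zero. In this kind of lysate, centrifugation leaves a high background that can be brought down. A clone still making some protein could disappear into it and be called a knockout.

What brings it down is a warm nuclease treatment ahead of the spin. She should lyse in PBS with 5 mM MgCl2, Triton X-100 and protease inhibitors, add 2 µL of UltraNuclease per 10^7 cells, and allow 1.5 hours at 37 °C. Then she spins for 20 minutes at 20,000 × g and 4 °C.

Why does that help? Dissolved DNA and RNA are probably involved, but the credit belongs to the whole step, since warmth may also remove interfering material. So she carries along an iced portion and a warm portion without enzyme, reading all three with her irrelevant probe. She also checks that the protein withstands incubation, or she could manufacture her own knockouts.

She should then establish a detection limit in treated, target-free lysate of matching concentration, and report negative clones as below that limit.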